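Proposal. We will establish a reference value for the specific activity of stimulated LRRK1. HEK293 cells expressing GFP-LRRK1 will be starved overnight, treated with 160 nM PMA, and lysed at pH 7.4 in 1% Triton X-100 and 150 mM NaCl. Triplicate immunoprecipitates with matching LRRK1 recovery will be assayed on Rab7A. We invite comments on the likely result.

Review. The only quality criterion here is how much protein is recovered. If an isolation step weakens an enzyme without removing it, every replicate can pass that test, agree closely and still be wrong.

Triton lysis is such a step for LRRK1. I expect normal recovery and a reference value that understates the stimulated kinase. The proposed explanation, loss of an active multimer, has yet to be tested, and I can't predict the exact shortfall.

Please specify 0.3% CHAPS or 1% digitonin, which retain activity nearer the recombinant level, and exclude Triton from the washes. Add a recombinant benchmark and unstimulated dishes, over which PMA should give roughly a sevenfold rise. Any supporting blots of cellular phospho-Rab7A may use Triton, which extracts about double the Rab7A, but the reference value should be measured after the milder lysis.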